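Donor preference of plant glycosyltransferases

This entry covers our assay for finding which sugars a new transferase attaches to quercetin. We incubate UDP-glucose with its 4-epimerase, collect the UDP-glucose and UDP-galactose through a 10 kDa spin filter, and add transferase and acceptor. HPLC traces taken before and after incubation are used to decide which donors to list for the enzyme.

1. Spike some filtrate with fresh UDP-glucose, omitting transferase, and incubate for the full assay time. New UDP-galactose reveals surviving epimerase, which lets a transferase specific for one donor empty both peaks. Unspiked filtrate is already at equilibrium and reveals nothing.

2. Remove any activity another way and retest, because depletion is ambiguous while donors interconvert.

3. Identify the quercetin glycosides, since they show which sugar was transferred.

4. Confirm each donor separately in a reaction shown to lack epimerase activity. List it only if its matching glycoside forms.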